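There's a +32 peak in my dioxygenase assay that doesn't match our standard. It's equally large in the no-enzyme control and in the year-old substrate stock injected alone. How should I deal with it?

The peak comes from your substrate stock, most likely through autoxidation during storage, so replace or repurify the substrate and repeat the assay. Its equal size without enzyme gives you no reason to think the enzyme makes it. A gain of 32 fits a hydroperoxide or another oxygen adduct, but you needn't identify it to move on.

- Make a fresh solution from solid and inject it alone, after a solvent blank. If the peak persists, purify by HPLC or a short column, or get a new lot.
- If it coelutes exactly with the substrate, even after purification, suspect an ion formed in the source. Exact mass distinguishes added oxygen (31.990) from a methanol adduct (32.026).
- Recheck the substrate concentration, ideally by quantitative NMR, because the old stock may be weaker than its label says.
- Store single-use aliquots under argon or nitrogen at −80 °C, protected from light, and avoid aged ethers such as THF.

If you must use the old stock meanwhile, it is adequate for a qualitative test provided the impurity is small and resolved from your standard. Avoid it for kinetics, since peroxides can oxidize the iron and inactivate the enzyme.

Keep the no-enzyme control in every run, and count as product only a peak that depends on enzyme, grows with time and coelutes with your spiked standard.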